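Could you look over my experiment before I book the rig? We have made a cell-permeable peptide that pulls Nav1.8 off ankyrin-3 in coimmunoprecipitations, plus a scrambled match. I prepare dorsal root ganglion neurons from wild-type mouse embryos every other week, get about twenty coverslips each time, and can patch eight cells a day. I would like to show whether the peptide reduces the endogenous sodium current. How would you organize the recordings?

Most people would treat the cultures, patch them straight from the incubator, and add cells when no difference appeared. That can bury a working peptide, because uncoupling Nav1.8 from ankyrin-3 has no measurable effect at rest. The reduction emerges after sensitization or injury, probably because ankyrin retains the extra channels brought to the surface. Your essential addition is cAMP stimulation between pretreatment and recording.

1. Begin with a pilot comparing scramble-treated cells with and without 8-Br-cAMP (250 µM, 30 minutes, 37°C). Omit tetrodotoxin here, since total sodium conductance gives the clearer rise, around twofold. Also find a peptide concentration that stimulated cells tolerate.
2. Size each main group as 16 × (SD/difference)². If the scatter equals the difference you seek, that means about 16 cells for 80% power. Extra comparisons require more.
3. Reserve most coverslips for stimulated peptide and stimulated scramble, leaving a few of each unstimulated. Add the peptides 24 hours ahead.
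4. Stimulate coverslips one at a time, finishing immediately before each goes on the rig. Sensitization may wear off, so use the same brief recording window throughout and alternate treatments daily.
5. Choose cells smaller than 30 µm. Use sodium-isolating solutions with 500 nM tetrodotoxin and 60–80% series resistance compensation.
6. Hold at −70 mV and step for 100 ms to voltages from −60 to +60 mV, 10 mV apart.
7. Obtain Gmax by dividing peak current density by its test voltage minus your sodium reversal potential.

Call the peptide active if the confidence interval for the stimulated comparison, allowing for culture, shows a decrease. Expect something like a third, but do not make that a cutoff, since the evidence is narrow and your own data should set thresholds. Reject it only if sensitization worked and the interval rules out a minimum effect you specified beforehand. Otherwise, repeat. Any decrease in unstimulated cells should prompt tests for toxicity or direct block.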